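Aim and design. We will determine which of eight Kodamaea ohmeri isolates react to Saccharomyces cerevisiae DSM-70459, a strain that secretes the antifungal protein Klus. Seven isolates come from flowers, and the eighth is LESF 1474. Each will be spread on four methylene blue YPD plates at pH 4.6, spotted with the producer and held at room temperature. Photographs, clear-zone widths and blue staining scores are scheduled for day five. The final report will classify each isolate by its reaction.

Outcomes. Day-five scores will classify killing and inhibition only. They miss the response of LESF 1474 to this producer, a late white halo enriched in elongated cells that involves no detectable killing and depends on the satellite RNA Mlus. The flower isolates cannot be assumed to share or lack it. All plates will therefore remain incubating, with rings scored separately until the LESF 1474 halo is clearly developed.

Ring analysis. Chamber counts across replicates will compare elongated fractions in ring and distant lawn, to distinguish shape change from heavy growth. For survival, both samples will be set to 1,000 cells/mL, 100 µL will be plated on YPD, and colonies will be compared after three days. The producer will be cured on YPD with 5.0 µM cycloheximide, checked for loss of Mlus and of killing on a sensitive lawn, and spotted beside its parent.

Reporting. Only rings abolished by curing will be termed satellite-dependent. Isolates negative throughout will be reported as "no killing or halo by day N; cell shape not assessed."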